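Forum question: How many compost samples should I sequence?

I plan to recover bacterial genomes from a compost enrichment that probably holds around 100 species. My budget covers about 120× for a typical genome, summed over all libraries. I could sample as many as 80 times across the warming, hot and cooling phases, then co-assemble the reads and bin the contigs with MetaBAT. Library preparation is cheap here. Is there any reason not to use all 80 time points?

Best answer: Yes. Eighty libraries would leave you only 1.5× in each. More time points sound like more information, but in simulated communities MetaBAT gets less accurate as a fixed set of reads is divided more finely, as do CONCOCT and MaxBin. MetaGen, which fits a multinomial mixture to raw read counts, gets more accurate, provided the species rise and fall differently.

Start with 15 samples at 8×, drawn from all three phases. Co-assemble them, but map each library separately and give MetaBAT 15 coverage columns. Merging the columns would erase the contrasts that tell genomes apart.

Labs have had mixed results with this, so rehearse before ordering. Simulate a compost-like community with realistic shifts between phases, dividing 120× among 5, 10, 20, 40 and 80 samples, with a few seeds each. Score MetaBAT and MetaGen against the known genomes for precision, recall and adjusted Rand index.

If MetaBAT holds up at 80, keep your plan. If only MetaGen does and you want the dense series, switch to it. Otherwise, sequence the smaller set where MetaBAT scores best.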